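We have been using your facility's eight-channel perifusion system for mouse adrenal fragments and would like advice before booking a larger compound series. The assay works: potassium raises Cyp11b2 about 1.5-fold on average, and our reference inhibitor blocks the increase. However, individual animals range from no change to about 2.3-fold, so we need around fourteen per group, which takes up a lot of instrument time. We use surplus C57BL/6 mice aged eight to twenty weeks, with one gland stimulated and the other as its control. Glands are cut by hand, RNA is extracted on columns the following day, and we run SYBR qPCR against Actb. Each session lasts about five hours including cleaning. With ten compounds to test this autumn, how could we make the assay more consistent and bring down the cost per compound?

I would first split your existing results by sex, since surplus mice may be a mixture. A short step from 3 to 5 mM potassium roughly doubles Cyp11b2 in female fragments but can leave male ones unchanged, which would explain both your average and your range. This may not hold for every protocol, but if your nonresponders are males, using only females should cut group sizes considerably. Also use a narrow age range, such as ten to fourteen weeks, and a fixed collection time.

Cutting and normalization are the next suspects. Cyp11b2 is confined to the zona glomerulosa, whereas Actb comes from every cell, so uneven sampling can swamp a 1.5-fold change, which is only 0.6 cycles. Trim fat under a microscope without tearing the capsule, and normalize to a glomerulosa marker such as Dab2, after checking that potassium leaves it unchanged. Try this on your existing cDNA first, because tighter ratios would point to sampling.

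To save instrument time, try static culture, since a transcript endpoint rarely needs perifusion. Quarter both glands and distribute the pieces across a 24-well plate, giving each mouse its own basal, potassium and potassium-plus-compound wells. Preincubate for an hour, then compare about 4 and 10 mM total potassium for four to six hours. Confirm that your reference inhibitor still works, and reserve perifusion for the best hits. If quarters remain noisy, pool several mice and count each independent pool as one replicate.

Save the medium too, as aldosterone often gives a larger response and catches direct enzyme inhibitors that qPCR misses. A pilot in six females should confirm induction of about one cycle and give you a working variance estimate before you book.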